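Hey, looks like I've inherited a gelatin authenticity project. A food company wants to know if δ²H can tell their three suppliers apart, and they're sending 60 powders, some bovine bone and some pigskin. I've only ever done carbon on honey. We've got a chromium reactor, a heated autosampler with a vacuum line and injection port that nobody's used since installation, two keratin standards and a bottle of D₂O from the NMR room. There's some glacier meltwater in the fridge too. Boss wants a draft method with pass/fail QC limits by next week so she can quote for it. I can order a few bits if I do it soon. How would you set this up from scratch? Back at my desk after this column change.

I'd use two-water equilibration in the heated autosampler, followed by chromium reduction. Have your boss quote for commissioning and a pilot of about 15 powders first, because the suppliers may overlap.

Order silver capsules, septa, spare seals, a syringe and reference waters sealed in silver tubes that bracket your range. Set aside two bulk gelatins as working standards and a third as a check.

- Leak test the autosampler hot, bake it out and run blanks and keratins.
- Use filtered meltwater as the light water. Add about 160 µL of D₂O to a litre of tap water to raise it by roughly 1000‰, enough to resolve a small exchangeable fraction, and have both measured. Keep neat D₂O away from the instrument room.
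- Weigh 0.3 mg portions into loosely folded capsules, in duplicate for each water. That makes 240 analyses for 60 powders, plus about 30% for QC.
- Start at 105°C. Evacuate for an hour, isolate the pump, inject 20 to 50 µL of water as the manual allows, and equilibrate for two hours. Dry under vacuum, then flush with helium without opening. Extend equilibration and drying until results stop changing.
- Estimate the exchangeable fraction as the difference between sample results divided by the difference between waters. Calculate non-exchangeable δ²H by mass balance, stating your assumed fractionation factor.

These limits are provisional until the pilot is done:

- Duplicates should agree within 4‰.
- The check gelatin, run every ten samples, should stay within 3‰ of its mean, and its exchangeable fraction within two percentage points.
- Keratins should fall within 5‰ of their current assigned values.
- Blanks should stay below 1% of a sample peak.

Don't use collagen's often quoted 20% exchangeable hydrogen as a pass mark or correction, as it comes mostly from offline methods. Online at 60°C for two hours, bone collagen can give just 5 to 10%. Labs vary, and hotter runs or commercial gelatins may differ, so set your expected range from the pilot.

Repeat failed duplicates, and after a failed check rerun everything since the last good one. If the autosampler won't cooperate, bench equilibrate for at least four days alongside externally calibrated gelatins.

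Ask for independent production lots and compare suppliers within each raw material, or you may only distinguish pig from cow. Adding carbon and nitrogen isotopes could help separate them.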